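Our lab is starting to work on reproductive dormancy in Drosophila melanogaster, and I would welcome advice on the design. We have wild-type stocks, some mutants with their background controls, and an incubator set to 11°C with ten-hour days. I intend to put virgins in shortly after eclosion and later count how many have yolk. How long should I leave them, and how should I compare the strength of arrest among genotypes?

The share of females with yolk tends to rise, fall and rise again under these conditions. Expect roughly half at one to two weeks, a minimum near three, and about half again at six to nine, all without rewarming. Deep arrest is temporary, so assuming that early samples are yolk-free, or that longer cold means stronger arrest, can put you off by 30 percentage points or more.

1. Transfer virgins within hours of eclosion and dissect separate groups at weeks 0, 1, 2, 3, 4, 6 and 9. This schedule matters most. If you can afford just one date, use week three and treat it as provisional.

2. Allow at least four independent vials of about ten females per genotype and date. A proportion p among n females has standard error sqrt(p(1−p)/n). With forty, the 95% margin near one half is about 15 points, before vial differences.

3. Score any female with a chamber at stage 8 or beyond as positive. Also record the furthest stage and any degeneration, since a single chamber earns the same score as a full ovary.

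4. Find the minimum for every background, as some retain substantial yolk even at three weeks. Compare each mutant with its own control along the whole curve. The late dates show who maintains arrest.

5. Verify scoring on newly eclosed females, which should all be negative, and females held a week at 25°C, which should all be positive.

6. Rewarm an extra group after three weeks and look for some mature eggs within a week. Recovery after six cold weeks may still be incomplete a fortnight later.

The early yolk is probably resorbed, although dissecting different females each time cannot prove it. Late resumption has independent support, but the percentages rest on one laboratory's work, so let your own curves set future dates. This design also leaves the effects of cold and day length combined.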